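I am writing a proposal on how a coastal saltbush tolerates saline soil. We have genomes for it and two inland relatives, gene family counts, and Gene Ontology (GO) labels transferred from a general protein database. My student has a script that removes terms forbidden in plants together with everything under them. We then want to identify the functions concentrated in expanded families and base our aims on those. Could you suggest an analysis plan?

Replace that script first. Some curated plant functions are descendants or regulators of terms marked non-plant, so a family could lose the very label that explains its expansion. The frequency is unmeasured, but you can count the experimental plant annotations the script removes.

Assemble a permitted vocabulary from experimental annotations throughout the green plants, together with terms confined to that clade and the ancestors of both. Log why each ancestor entered. Examine the evidence for every clash with a constraint, sparing true plant processes. Drop records that appear to be mislabelled predictions, then derive the ancestors again.

Search the leftovers as well. Halotropism, growth directed by salt, is a valid function that may be missing for lack of annotations, so add it manually if necessary.

In all three genomes, exchange each unpermitted label for the most specific permitted ancestor on each route upward, archiving the original. Audit lost experimental annotations and lingering animal terms.

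Finally, test expanded families against all annotated families analysed, correcting for multiple testing. Present aims that rest on exchanged labels as hypotheses.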